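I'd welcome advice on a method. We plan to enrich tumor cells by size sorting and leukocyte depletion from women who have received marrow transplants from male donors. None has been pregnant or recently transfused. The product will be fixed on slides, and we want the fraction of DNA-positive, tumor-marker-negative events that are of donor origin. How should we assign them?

The usual worry would be male cells from another source, but your patients' histories remove the main ones. What catches my eye is the enrichment, since keeping large objects and discarding those with certain surface antigens favors anything that has lost its surface. Bare nuclei can consequently be the biggest part of this background. An antibody panel leaves them blank, which is why a census of cell types scores them separately with concanavalin A.

That blind spot requires the identifying feature to disappear with the cell's exterior. Yours is a difference in sex chromosomes, which stay in the nucleus. Stripped or intact, a donor nucleus is XY, and either is a legitimate event for the fraction you want.

Use ordinary interphase X/Y FISH, with the customary male and female control slides. Relocate the tumor-marker-negative events, score nonoverlapping nuclei with clear signals, and divide the XY count by all those scored. You need no additional stain.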